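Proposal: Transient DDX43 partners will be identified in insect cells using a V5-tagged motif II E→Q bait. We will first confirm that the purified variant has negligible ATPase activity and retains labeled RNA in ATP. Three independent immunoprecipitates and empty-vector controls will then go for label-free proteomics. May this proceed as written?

Review: Both quality checks measure something other than the property you need. An enzyme can be inert and stuck to its substrate while presenting a poor surface to other proteins, so such checks can approve a bad bait.

This variant will pass both, and still recover less Argonaute than wild type, unlike the Vasa trap that inspired it. Other partners may be lost too, and the validation would lend their absence false authority.

Please revise around full-length wild-type DDX43. Substitute 1 mM EDTA for magnesium throughout lysis and washing, and withhold ATP, aiming to hold complexes that formed normally. Replace the two checks with an Argonaute blot, normalized to bait, comparing EDTA, 5 mM magnesium acetate, and magnesium plus ATP or AMP-PNP. Since nucleotide gains some partners at the expense of others, budget for proteomics with and without it. Include E→Q only if it outperforms wild type on that blot.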